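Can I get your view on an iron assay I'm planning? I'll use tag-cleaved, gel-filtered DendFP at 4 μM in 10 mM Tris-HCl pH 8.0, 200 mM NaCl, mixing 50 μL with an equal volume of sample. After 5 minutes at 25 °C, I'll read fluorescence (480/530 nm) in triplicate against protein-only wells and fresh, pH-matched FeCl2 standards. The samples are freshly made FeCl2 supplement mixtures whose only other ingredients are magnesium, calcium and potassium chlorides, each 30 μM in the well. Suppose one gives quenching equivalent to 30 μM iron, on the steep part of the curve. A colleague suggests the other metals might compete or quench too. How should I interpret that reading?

Your colleague's concern depends on whether those ions can either quench the chromophore or displace iron from the protein. Magnesium, calcium and potassium are closed-shell ions with no visible absorption or accessible redox chemistry, so they lack the usual routes by which transition metals quench. Magnesium and calcium can bind surface carboxylates, but generally with roughly millimolar affinity. To compete appreciably at 30 μM, they would need affinities in the tens of micromolar at the quenching site, which is unlikely without a specialised binding pocket. The potassium and added chloride are negligible beside the 100 mM NaCl left after mixing.

The buffer does more than hold the pH, because aerated solution at pH 8 lets ferrous iron oxidise and hydrolyse within minutes. Some of your iron will therefore probably be ferric by the time you read it. However, the fresh, pH-matched standards undergo the same five minutes in the same Tris, and your mixtures contain no reductant or chelator to make them behave differently. Oxidation and weak binding by Tris are thus built into the calibration, provided preparation times are similar. The remaining 5 mM Tris also comfortably absorbs the acid released by this little iron.

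The protein preparation could have introduced competing metal ligands, namely a histidine tag or leftover imidazole, but cleavage and gel filtration deal with those, and any residue would be common to samples and standards.

I would take the reading at face value as about 30 μM iron in the well, or about 60 μM in the sample before the twofold dilution, assuming your curve uses final well concentrations. The other salts are unlikely to contribute measurably. A standard spiked with all three would demonstrate this for your colleague, and I would expect it to match the unspiked standard.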